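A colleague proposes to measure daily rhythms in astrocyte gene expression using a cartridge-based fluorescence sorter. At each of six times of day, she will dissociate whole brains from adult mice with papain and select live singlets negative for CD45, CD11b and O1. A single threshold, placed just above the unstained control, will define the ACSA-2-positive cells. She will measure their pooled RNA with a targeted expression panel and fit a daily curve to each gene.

The threshold should be changed before the time course begins. Set just above background, it admits ACSA-2-intermediate events, and including these in adult brain sorts raises both neuronal and endothelial markers despite her exclusions. A targeted panel reads pooled RNA just as sequencing does, so a rhythm in neuronal or vascular transcripts could be assigned to astrocytes. The fragility of adult neurons offers no assurance against this.

She should gate high and intermediate events separately and confirm that their scatter profiles differ. Her panel should include Aldh1l1 and Aqp4 for astrocytes, Tubb3, Snap25 and Syt1 for neurons, and Pecam1 and Tie1 for endothelium.

The size of the effect isn't established, and her instrument may separate the populations differently. She should therefore run high-only, combined and unsorted pilot samples on that panel and record yields. If neither sort depletes the contaminants well, the preparation and gates need review.

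I recommend approval with high-only collection, identical criteria at every time point, and confirmation that both marker sets are low, though traces will persist.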